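# Catching doubtful family labels in phage annotation

## A second small terminase in Kuttervirus

In Salmonella Kuttervirus genomes, copying the best PHROG hit's label (September 2021) gives a second "terminase small subunit", phrog_800, far from the usual adjacent small and large pair. The protein's sequence profile matches deoxynucleoside kinases of known structure. Its gene is followed by predicted genes for thymidylate synthase, deoxynucleoside monophosphate kinase and nucleoside triphosphate pyrophosphohydrolase.

The label may therefore place a DNA metabolism enzyme in DNA packaging, although the protein's activity is not established experimentally. It could also be a related kinase with another substrate, so treat the substrate as provisional. In either case, the terminase label would be wrong.

## Why a strong match cannot validate a name

A match score measures similarity to a family, not the accuracy of its name. Copying labels passes any naming error to every member, so relatives sharing a label do not confirm it. Reading structural hits only for proteins of unknown function leaves labelled ones unexamined.

## Searching families and structures

These settings are a workable starting point.

1. Build a profile for each protein with HHblits against UniRef30.
2. Compare it with PHROG using HH-suite. Keep the best hit at a probability of at least 80% and an E-value of at most 1e-4. Otherwise, record the function as unknown.
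3. Compare every profile, including labelled ones, with pdb70. Keep the first hit at a probability above 80% and an E-value below 1e-3.
4. Inspect coverage by hand, because one small domain cannot justify naming a whole protein.

As a cheap precaution, scan the annotation for duplicates of normally single roles. With two small terminases, question the one away from the large subunit first.

## Checking a duplicated role

Read the suspect's structural hits and neighbors. If a broad match and the neighbors agree on another function, and another gene fills the original role, assign the new function as putative. If they support the label, keep it. If they conflict, only a small domain matches, or you cannot check, report the function as uncertain.

## When to keep the PHROG label

The evidence covers one family in closely related phages. It is not established whether the problem extends to other families or later PHROG releases, or how often this check gives the right answer. Copying the best hit remains reasonable when nothing contradicts it, and odd gene context alone is insufficient to reject a label that structural hits support.

For Kuttervirus phrog_800 in the arrangement above, write "putative deoxynucleoside kinase" and record the original label, database release and evidence.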